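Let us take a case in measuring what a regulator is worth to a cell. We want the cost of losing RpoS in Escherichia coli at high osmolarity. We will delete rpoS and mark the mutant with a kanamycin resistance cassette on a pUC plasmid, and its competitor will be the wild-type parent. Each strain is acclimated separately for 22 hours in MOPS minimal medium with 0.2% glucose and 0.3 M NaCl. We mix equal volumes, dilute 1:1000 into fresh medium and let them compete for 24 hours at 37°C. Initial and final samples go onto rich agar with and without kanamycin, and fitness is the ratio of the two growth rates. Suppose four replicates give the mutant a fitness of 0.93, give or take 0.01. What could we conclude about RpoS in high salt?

The competitors differ in two ways: one lacks rpoS, and that same strain carries a pUC plasmid. The plasmid is meant only as a label, but at 37°C it is maintained at tens to hundreds of copies per cell, each expressing the resistance protein. Replication and expression draw on resources that are already stretched in salty minimal medium. Costs of several percent to more than ten percent are plausible, which is as large as the entire 7% deficit.

The label can also be lost. pUC has no active partition system, and the competition runs for about ten generations without selection. A mutant that loses it fails to grow on kanamycin and is counted as wild type by subtraction. A fitness of 0.93 corresponds to a fall of roughly 40% in the mutant to wild-type ratio, which loss from about a quarter of the mutants would produce alone. That much loss is less likely than a simple burden, but any loss pushes the result in the same direction.

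Finally, kanamycin plates may recover salt-stressed, stationary-phase cells less efficiently than plain plates. A constant shortfall would largely cancel, since both samples come from similar cultures, so this is a smaller concern.

The result therefore shows only that the plasmid-bearing mutant scores about 7% below its plasmid-free parent. The tight error does not separate the causes: losing RpoS could be costly, neutral or even slightly beneficial beneath the plasmid's burden. The competition should be repeated with a chromosomal marker shown to be neutral in this medium, ideally swapped between strains. Competing the plasmid-bearing wild type against its parent would reveal the present marker's cost, and a parallel competition without added NaCl is needed before any RpoS effect is attributed to high salt.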